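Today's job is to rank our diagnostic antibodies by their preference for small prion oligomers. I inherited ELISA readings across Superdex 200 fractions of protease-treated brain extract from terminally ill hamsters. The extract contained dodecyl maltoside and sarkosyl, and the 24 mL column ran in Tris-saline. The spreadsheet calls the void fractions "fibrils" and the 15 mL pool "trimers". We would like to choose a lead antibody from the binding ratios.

The ranking depends on those labels, and elution cannot justify them. Large prions probably adsorb to the resin and come off with the sample's roughly 70 kDa micelles. Both pools could contain multimers of hundreds of kilodaltons to megadaltons, as is usual for resistant material late in disease. Early-infection or freshly amplified samples can be mostly small oligomers. Findings are mixed across labs, so I need to check this extract.

The deciding experiment is a sucrose velocity gradient of both the load and the 15 mL pool, beside monomer and size standards. I'll match sample density to the gradient top to avoid reaggregation at an interface, and include a gradient containing detergent. Real trimers will stay near the top.

I'll also revisit the column, assaying from before the void until well past the micelles and labeling tubes by volume alone. Then I'll repeat with both detergents in the running buffer. Movement to about 9–13 mL would suggest adsorption and needn't mean reassembly.

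Light scattering needs a detergent-only injection at the sample's concentration. If that reproduces the peak, I can't assign its mass to protein. Micelle concentration is (total detergent − critical micelle concentration) / aggregation number, and it can vastly exceed the particle concentration.

Next I'll assay fractions before and after 300 kDa ultrafiltration. A steep loss would only support large size, since membranes also bind protein.

For an approximate mass, I'll spin samples and standards without a gradient at several forces for a fixed time, finding where the top-to-bottom supernatant concentration ratio is 0.5. I'll fit log mass against log force for the standards and extrapolate. Elongation and lipid probably make this read low.

If the methods conflict, I'll report the sedimentation bound with source, stage and standards. Minor oligomer populations remain possible, but these binding ratios cannot establish oligomer specificity.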